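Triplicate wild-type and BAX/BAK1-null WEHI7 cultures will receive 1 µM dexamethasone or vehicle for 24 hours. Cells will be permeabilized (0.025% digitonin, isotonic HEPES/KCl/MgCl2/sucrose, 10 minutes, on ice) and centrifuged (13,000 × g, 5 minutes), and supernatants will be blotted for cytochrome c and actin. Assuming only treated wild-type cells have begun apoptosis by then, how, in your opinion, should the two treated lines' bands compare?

The comparison depends on cytochrome c staying in the pellet unless BAX or BAK has opened the outer mitochondrial membrane. Mitochondrial carryover could mimic release, but 13,000 × g for five minutes pellets mitochondria well, and without homogenization most remain inside the permeabilized cells. A substantial fraction would have to escape to obscure the difference, which is unlikely with an undisturbed pellet.

Digitonin could itself damage mitochondria, but it prefers the cholesterol-rich plasma membrane, and 0.025% briefly on ice in isotonic buffer should give little background. Conversely, wild-type cells that have already ruptured could lose cytochrome c and actin into the medium. Nearly all the apoptotic cells would have to reach that stage to erase the signal, whereas dexamethasone kills these cells gradually and asynchronously.

I expect a clear cytochrome c band in the treated wild-type supernatant and a faint or absent one in the treated BAX/BAK1-null supernatant, resembling the vehicle controls. Actin should be broadly similar for equal cell input. That pattern would indicate BAX/BAK-dependent cytochrome c release.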